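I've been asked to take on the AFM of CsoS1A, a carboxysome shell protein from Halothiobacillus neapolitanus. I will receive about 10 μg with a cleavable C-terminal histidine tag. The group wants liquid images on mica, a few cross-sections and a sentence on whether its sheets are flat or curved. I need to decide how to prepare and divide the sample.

Normally I would cleave the whole batch, but that could waste protein and alter the shape I report. Synechocystis CcmK1 makes dished mosaics when tagged, yet needs magnesium and roughly eightfold more material once cleaved, and then makes flat sheets. That contrast isn't established for CsoS1A, and tagged CcmK2 is essentially flat, so I must check.

Provided my tagged protein is soluble and intact, I'll first try 50–100 ng in 2 μL of 10 mM MES, 300 mM NaCl, pH 6.5, without magnesium. After 15–30 minutes I'll image it unfixed and take profiles from single scans.

Then I'll compare cut and uncut protein in that buffer at 60 and 500 ng, with and without 5 mM MgCl₂. If both assemble side by side and only the tagged one curves, I'll show both. Flattening by magnesium or load means I write "condition-dependent". If both assemble and shape never changes, either will serve. A claim about native curvature would need untagged assemblies examined off mica.

I'll digest half and keep half tagged.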